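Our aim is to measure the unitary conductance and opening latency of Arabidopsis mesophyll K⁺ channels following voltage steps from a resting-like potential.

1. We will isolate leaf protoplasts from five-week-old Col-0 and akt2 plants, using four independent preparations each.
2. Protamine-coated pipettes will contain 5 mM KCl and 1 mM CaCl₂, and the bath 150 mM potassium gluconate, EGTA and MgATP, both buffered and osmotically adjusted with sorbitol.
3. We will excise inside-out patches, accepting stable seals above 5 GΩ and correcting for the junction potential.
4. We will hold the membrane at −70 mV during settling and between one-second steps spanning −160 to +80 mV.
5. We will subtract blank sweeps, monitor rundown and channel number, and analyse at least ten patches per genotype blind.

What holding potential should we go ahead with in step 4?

With 5 mM potassium outside and 150 mM on the cytoplasmic face, I get a potassium equilibrium potential of about −86 mV, or nearer −80 mV allowing for activities. The proposed −70 mV sits close to that, so little potassium current should flow between steps.

For latency, what matters is whether the channels are closed when a step begins. In these solutions I expect the inward rectifiers to need potentials beyond roughly −100 mV, and the outward rectifiers to open appreciably only well positive of potassium equilibrium. That puts −70 mV in the quiet interval between them, which suits a protocol stepping in both directions. AKT2 can adopt a mode that stays open across the voltage range, but a different holding potential would not reliably close it, and those openings still give a unitary conductance.

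I do wonder whether −70 mV is sufficiently like rest, since the proton pump can drive intact mesophyll cells much more negative. However, holding at −150 mV would probably activate the inward channels before their latency could be timed, and would strain the excised patch. A potential near potassium equilibrium reasonably represents a cell with little pump activity, and the latencies will describe opening from that state.

The technical worries look covered. Gluconate against dilute chloride produces a sizeable junction potential, but step 3 corrects for it. A 5 GΩ seal passes about 14 pA at this voltage, which is a steady offset if the seal is stable, and blank subtraction removes the leak and capacitive transients that could hide early openings. Rundown and extra channels would both distort first latency, but step 5 monitors them, and neither argues for another voltage.

I am fairly confident that step 4 is right as written. Go ahead with a membrane potential of −70 mV, cytoplasmic face relative to the pipette.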